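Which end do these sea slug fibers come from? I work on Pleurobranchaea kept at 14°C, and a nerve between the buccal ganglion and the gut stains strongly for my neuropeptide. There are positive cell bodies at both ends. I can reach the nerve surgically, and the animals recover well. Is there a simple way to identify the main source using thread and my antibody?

Most people would tie the nerve and look for accumulated peptide the following day. In cold-kept Aplysia, that can show nothing, because the informative change is slow fading, probably as severed axons degenerate.

Tie one side tightly, keep the animal for three days, and then fix and stain. Use the untied partner nerve as your reference. The segment that has dimmed is the one separated from most of the cell bodies, even if nothing brightens.

That timing is tentative and your species needs its own series, so include later harvests.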